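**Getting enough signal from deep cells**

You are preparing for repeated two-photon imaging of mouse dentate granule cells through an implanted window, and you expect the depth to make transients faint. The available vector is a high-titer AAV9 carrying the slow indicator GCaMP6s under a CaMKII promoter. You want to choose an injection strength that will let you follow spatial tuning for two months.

The usual first move is to inject undiluted stock for brightness, but that causes generalized seizures and sometimes death. Use GCaMP6f, or inject 200 nL of GCaMP6s virus diluted 1:50 to about 2 × 10^11 vg/mL. Either nearly eliminates seizures without an optical implant, and if that protection holds under your window, the remaining concern is brightness. Check both in your first mice by inspecting transients and recording 24–48 hours of video, EEG and EMG weekly, from week 2 through at least week 10. Start with GCaMP6f, and expand once both checks pass.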